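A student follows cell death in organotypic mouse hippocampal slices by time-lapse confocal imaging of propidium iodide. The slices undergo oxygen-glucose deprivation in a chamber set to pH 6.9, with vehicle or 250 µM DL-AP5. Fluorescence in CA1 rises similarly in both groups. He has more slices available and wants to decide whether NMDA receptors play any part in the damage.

**Question 1. Why do the similar images leave his question open?**

At this pH, the drug has two actions. D-AP5 blocks NMDA receptors, while L-AP5 potentiates acid-sensing ion channel 1a (ASIC1a), another route to injury. Glutamate, aspartate, NMDA and AMPA share that second action. Added damage could hide protection, whichever instrument reads the outcome. This cancellation is plausible but unproven, so he should report only that DL-AP5 did not protect and test each isomer separately.

**Question 2. Would another negative result with pure D-AP5 settle it, and what should he run?**

It would not. Even blockers that leave ASIC1a alone can raise extracellular glutamate during deprivation, and that glutamate can increase ASIC-dependent death. He should proceed as follows.

1. Assign slices to vehicle or 50 µM D-AP5, each with and without ASIC1a inhibition by knockout or 100 ng/mL psalmotoxin-1.
2. For broader blockade, add 10 µM NBQX and, if metabotropic receptors matter, 10 µM LY341495, keeping the ASIC controls. Avoid CGS19755 because it also suppresses glutamate's enhancement of the channel.
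3. Bring the solutions within 0.02 pH units of each other after adding drugs and equilibrating with gas.
4. Measure glutamate in the medium as deprivation ends.
5. Calculate protection as the vehicle signal minus the D-AP5 signal, separately with ASIC1a active and inhibited. Protection only in the latter suggests that an NMDA receptor contribution was masked.

**Question 3. How can he check whether a blocker acts directly on the channel?**

He can patch ASIC1a-expressing cells that lack glutamate receptors and step from pH 7.4 to 7.0 at intervals longer than a minute. He should compare blocker with vehicle, with and without glutamate, and confirm that ASIC blockade eliminates the current. Testing at pH 6.0 would miss potentiation because the peak is already maximal.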